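Whatever a fixed term gets wrong, the free terms must absorb. DNA-based predictions of livestock merit carry noise, probably from pedigree and genotype errors. A model that declares them noiseless should count that noise as inherited variation, making the predictions seem less accurate than they are.

In NMR of cocoa butter, giving each crystal form a single signal shape yields a form that diffraction cannot find. Its term probably soaks up whatever signal the other, overly rigid shape misses.

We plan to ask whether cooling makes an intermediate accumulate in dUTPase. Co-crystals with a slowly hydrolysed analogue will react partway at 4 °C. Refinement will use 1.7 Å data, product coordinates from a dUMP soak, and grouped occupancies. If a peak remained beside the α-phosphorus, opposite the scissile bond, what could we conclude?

Here too, one component is prescribed, and its shortcomings could pass for a discovery.

| Case | Imposed | Possible false reading |
|---|---|---|
| Livestock | Zero noise | Poor accuracy |
| Fat | Signal shape | Extra crystal form |
| dUTPase | Product pose | Pentacovalent intermediate |

The peak would not establish an intermediate. Evidence from one dUTPase is that soaked product relaxes, while product formed in place keeps an oxygen on the attack axis, even with no ordered magnesium or leaving group.

The proper reference is therefore the same co-crystal, left to finish reacting. Add no analogue, wait about three divided by the hydrolysis rate constant at 4 °C, and collect several ages. Once omit maps show only monophosphate, build it afresh and test whether a mixture with substrate removes the peak.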